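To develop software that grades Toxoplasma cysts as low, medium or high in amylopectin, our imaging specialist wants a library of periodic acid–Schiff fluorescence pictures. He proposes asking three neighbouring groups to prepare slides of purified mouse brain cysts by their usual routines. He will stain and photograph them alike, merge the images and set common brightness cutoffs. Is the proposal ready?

It needs one shared preservation protocol first. Fixing and storing cysts in −20 °C methanol produces fainter staining than paraformaldehyde with cold buffer, so common cutoffs could end up grading each supplier's handling. Matching the camera settings won't remove that difference. Methanol images still track the general course of infection within their own series, but their intensities should not enter the merged library. Ask all three groups for 30 minutes of fixation in 4% paraformaldehyde in phosphate-buffered saline, with the slides then kept in fixative-free buffer at 4 °C.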